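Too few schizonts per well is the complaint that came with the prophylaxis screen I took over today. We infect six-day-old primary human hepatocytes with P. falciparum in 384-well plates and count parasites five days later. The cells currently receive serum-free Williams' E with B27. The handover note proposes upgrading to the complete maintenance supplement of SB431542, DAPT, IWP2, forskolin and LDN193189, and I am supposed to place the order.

Since I need counts, the relevant compounds are SB431542 and DAPT. Both are in the proposed supplement, which makes it look like a safe purchase. However, the five together are likely to leave counts unchanged or lower, however well they preserve the hepatocytes. An ingredient's benefit does not carry automatically into a blend.

I will order the compounds separately and add either 10 µM SB431542 or 5 µM DAPT to our present medium. IWP2 mainly improves growth and maturation, so it can wait. I will feed daily from the day after seeding and resume after the three-hour inoculation.

Pairing my two candidates is tempting, but that combination is untested. It must give more schizonts than both our present medium and the better single compound, using one donor and sporozoite batch. The complete supplement can face the same test, as the evidence against it is still thin.

I will count parasites and host nuclei on days five and seven, record size separately, and choose after at least three independent runs.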